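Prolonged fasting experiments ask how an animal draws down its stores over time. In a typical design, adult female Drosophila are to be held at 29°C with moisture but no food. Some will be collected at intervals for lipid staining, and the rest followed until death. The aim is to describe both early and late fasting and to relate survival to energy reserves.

The starvation medium helps determine how long there will be flies to sample. Females of at least one laboratory genotype live up to about ten days on mineral agar at this temperature, but die sooner on the customary phosphate-buffered saline medium.

Prepare mineral agar by supplementing 2% agar with only the ions, trace metals and acetic acid buffer of the published holidic diet. House 15 mated females per vial at 65% humidity, renew vials on alternate days and record deaths morning and evening. Collect a fed baseline and samples on days 3, 5 and 7, adding one by day 2 for sensitive genotypes. Late samples matter because, in controls on this medium, small fat body droplets appear after day 5.

For a different strain, first compare a few vials on each medium, and switch if mineral agar lengthens life.

Survival depends partly on the medium, so it cannot simply be read as a fuel gauge. Make mineral agar the default for long fasts, keep all groups on one medium, and assay triglyceride and glycogen near death before declaring reserves exhausted.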